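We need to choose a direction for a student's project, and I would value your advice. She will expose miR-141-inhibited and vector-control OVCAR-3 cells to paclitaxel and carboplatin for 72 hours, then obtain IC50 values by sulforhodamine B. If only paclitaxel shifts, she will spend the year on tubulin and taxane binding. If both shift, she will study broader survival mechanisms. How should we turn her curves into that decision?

Taken at face value, those curves would commit her to a taxane-only project on a false premise. These cells show paclitaxel resistance at 72 hours, while their carboplatin resistance is not yet apparent. At 120 hours, it is greater than tenfold.

Have her set up five-day plates beside the three-day ones, and postpone the choice until both are read. She will need some lower carboplatin concentrations, a seeding density at which untreated cells are still multiplying on day five, and a plate fixed when the drug goes on.

Across independent repeats, she should normalize each line to its own drug-free wells and estimate the inhibited-to-control IC50 ratio, with a confidence interval, for each exposure. She should then replot the data as GR = 2^[log(T/T0)/log(U/T0)] − 1, where T, U and T0 are the signals with drug, without drug and at dosing.

Expect a late carboplatin gap. Should the GR curves close it, have her examine the lines' growth difference before committing the year. Should it remain, build the project around resistance to both drugs.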